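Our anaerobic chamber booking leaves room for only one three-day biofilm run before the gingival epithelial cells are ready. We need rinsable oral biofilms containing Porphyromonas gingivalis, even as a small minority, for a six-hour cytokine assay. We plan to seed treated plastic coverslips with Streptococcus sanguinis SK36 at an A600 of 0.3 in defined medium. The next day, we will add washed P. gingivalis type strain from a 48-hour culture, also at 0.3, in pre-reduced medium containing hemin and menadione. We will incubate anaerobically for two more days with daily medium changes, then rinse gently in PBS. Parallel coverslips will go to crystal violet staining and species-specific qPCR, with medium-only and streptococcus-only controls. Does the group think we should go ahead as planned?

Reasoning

The pairing first makes me think of hydrogen peroxide, which S. sanguinis produces and which can inhibit P. gingivalis. However, its main source, pyruvate oxidase, requires oxygen. The two species will meet anaerobically in pre-reduced medium, so little new peroxide can form, and medium changes will remove any left from the first day. That antagonism should be largely absent.

Acid is the next possibility, since streptococci ferment sugar and P. gingivalis prefers roughly neutral conditions. Its growth could be slow, but fresh medium each day removes acid, and hemin and menadione cover its particular cofactor needs. More importantly, it hardly has to multiply. An A600 of 0.3 represents a few hundred million cells per millilitre, so retaining even one in a thousand would leave a few hundred thousand from each millilitre added. That is comfortably detectable by qPCR, and a small minority is all that is required. The same margin should absorb some loss of viability in a 48-hour inoculum.

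Would it attach without a bridging organism such as Fusobacterium? P. gingivalis has fimbriae and other adhesins that bind oral streptococci directly, and it will have two days of contact with an established layer. I see no need for a third species.

Finally, the film has to survive rinsing. S. sanguinis is a primary surface coloniser, and here it is seeded densely on treated plastic and given three days. Gentle PBS washing should remove loose cells while leaving an attached layer. The parallel crystal violet staining will show retained biomass, qPCR will show whether P. gingivalis stayed with it, and the streptococcus-only control provides the right background for both measurements.

None of these concerns looks large enough to justify altering the only available run, and I am fairly confident that it will give usable mixed biofilms for the cytokine assay. My vote is to go ahead as planned.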